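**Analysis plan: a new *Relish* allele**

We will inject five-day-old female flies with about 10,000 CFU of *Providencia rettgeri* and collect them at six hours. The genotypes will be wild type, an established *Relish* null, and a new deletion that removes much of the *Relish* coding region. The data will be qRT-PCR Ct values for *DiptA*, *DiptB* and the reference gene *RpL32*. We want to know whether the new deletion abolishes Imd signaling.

The choice of transcript needs care in this infection when the aim is to detect excess signaling. In females at this dose and time, losing the negative regulator Pirk or Pickle raises *Attacin D* above infected wild-type levels without raising Diptericins. Results on that differ between labs, so anyone looking for overactivation should check their readout in a *pirk* mutant. Our question, however, is whether induction disappears. Diptericins are strongly induced in wild type and need Relish for that induction, so we will use them as usual.

1. We will prepare infected and unchallenged groups of all three genotypes on three separate days, matching age and rearing conditions. The unchallenged flies will give each genotype its own baseline.

2. We will extract RNA from pools of ten flies, treat it with DNase and reverse transcribe equal amounts. Each plate will include controls without template and without reverse transcriptase.

3. After confirming that the primers amplify with close to 100% efficiency, we will average technical replicates and calculate ΔCt as the Diptericin Ct minus the *RpL32* Ct.

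4. We will subtract the same day's mean infected wild-type ΔCt to obtain ΔΔCt, and report relative expression as 2^(−ΔΔCt). Undetected transcripts will be reported as below the detection limit.

5. We will compare genotypes on the ΔCt scale, treating day as a block. A run will count only if wild type induces strongly and the established null does not.

6. We will repeat the measurement with the new allele over a deficiency, to guard against effects of genetic background.

If both Diptericins stay as low as in the established null, including over the deficiency, we will conclude that the deletion abolishes Imd signaling. Intermediate induction will classify it as a partial loss of function, and wild-type induction will mean that we drop it as a candidate null.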